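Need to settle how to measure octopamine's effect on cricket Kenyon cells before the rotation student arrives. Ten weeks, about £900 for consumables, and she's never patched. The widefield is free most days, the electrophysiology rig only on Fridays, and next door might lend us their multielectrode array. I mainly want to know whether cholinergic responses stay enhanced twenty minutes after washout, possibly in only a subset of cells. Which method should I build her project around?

Build it around calcium imaging on the widefield. She can learn it in a couple of weeks, record most days and follow dozens of individual cells through washout, which is what finding a subset requires. Ten Fridays would mostly go on learning to patch, and an array makes it hard to assign signals to these small cells.

Assuming dissociated cultures, I'd set it up this way:

- Load with 5 µM Cal-520 AM and 0.02% Pluronic for 45 to 60 minutes at room temperature, then wash and rest for 20 minutes.
- Find an acetylcholine dose giving about a third of the maximum response, leaving room for enhancement. Apply it for a few seconds every five minutes.
- Record three baseline responses, apply 10 µM octopamine for five minutes as a starting point, and keep testing until at least twenty minutes after washout. Finish with high potassium.
- Interleave vehicle dishes with identical timing. Their variation sets your threshold for calling a cell enhanced, so noise doesn't masquerade as a subset.

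Allow two weeks for training, one for dose finding, five for data and two for analysis. Aim for eight to ten dishes per condition across at least four preparations, treating dishes as the replicates. Budget roughly £400 for dye and loading reagents, £300 for culture supplies and the rest for drugs, including epinastine as an antagonist.

Before she arrives, run one full-length vehicle experiment yourself, because dye loss is the likeliest obstacle. If the signal fades, reduce illumination and try 1 mM probenecid. Should that fail, treat first, load during washout and compare dishes, accepting a later time point and the loss of pairing.

Perforated patch becomes the better method if you later need to show that the nicotinic current itself changes, ideally with someone experienced using those Fridays.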